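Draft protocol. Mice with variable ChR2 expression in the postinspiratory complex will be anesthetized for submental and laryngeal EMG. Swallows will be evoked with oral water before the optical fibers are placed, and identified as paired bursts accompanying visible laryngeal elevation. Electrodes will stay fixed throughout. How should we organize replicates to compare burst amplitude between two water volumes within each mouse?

Comments. Electrode placement affects amplitude, but each comparison uses the same fixed electrodes. Accepting paired bursts in variably transfected animals also gives pause, since partly driving a coordinating circuit may produce disordered output. Under light, sparse, uneven expression can give larynx-first bursts that track the pulse and need their own category. That requires the opsin to supply the drive, however. Here water recruits the normal sensory pathway before any light arrives, so the usual scoring stands.

1. Give each volume several times in random order, letting breathing settle between trials.
2. Identify swallows as drafted.
3. Average amplitudes by volume within each mouse.
4. Analyze the paired differences, with the mouse as the replicate.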